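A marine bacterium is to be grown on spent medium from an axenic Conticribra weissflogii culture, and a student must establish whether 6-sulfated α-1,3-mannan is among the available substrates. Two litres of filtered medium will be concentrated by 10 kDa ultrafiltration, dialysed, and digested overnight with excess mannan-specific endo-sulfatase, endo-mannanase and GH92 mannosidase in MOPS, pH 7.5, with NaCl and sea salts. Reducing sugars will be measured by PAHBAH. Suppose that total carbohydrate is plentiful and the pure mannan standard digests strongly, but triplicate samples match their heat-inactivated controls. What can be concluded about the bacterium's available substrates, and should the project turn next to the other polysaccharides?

The strong digestion of the standard shows that the enzymes are active and that the buffer suits them, including the calcium that GH92 needs. The axenic culture makes prior consumption by bacteria unlikely, and a large polymer should stay above a 10 kDa membrane, although small fragments would be lost. Plentiful total carbohydrate shows that material was recovered, without saying how much of it is mannan.

What the standard doesn't show is that the enzymes work in the concentrate. Dialysis removes small inhibitors, but ultrafiltration enriches every large molecule the diatom released, including other sulfated polysaccharides. Those polyanions could bind the enzymes or occupy the sulfatase's recognition site without being turned over. Since the later steps depend on desulfation, blocking that one enzyme could silence the whole cascade. Salt and excess enzyme offer some protection, but an excess judged against pure mannan may not be enough beside a much more abundant inhibitor. This is only a risk, but it would give exactly your result. All three replicates would share it, and the heat-inactivated controls would look the same whether the mannan was absent or the enzymes were blocked.

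You can separate those readings with the material already in hand. Spike a modest, known amount of mannan into the concentrate and digest it alongside unspiked concentrate and the same spike in buffer, each with its heat-inactivated control. If the spike gives the expected increase in reducing sugar, the negative is credible. You could then report that digestible mannan above 10 kDa is below your detection limit and move to the other polysaccharides. If recovery is poor, the assay is failing in this mixture, and you should fractionate the concentrate by anion exchange and assay the desalted fractions in which a spike is recovered.

For now, you can say only that no digestion was detected, which leaves the mannan on the list of possible substrates for the bacterium. I would spend one more night on the spiked digest before redirecting the project.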